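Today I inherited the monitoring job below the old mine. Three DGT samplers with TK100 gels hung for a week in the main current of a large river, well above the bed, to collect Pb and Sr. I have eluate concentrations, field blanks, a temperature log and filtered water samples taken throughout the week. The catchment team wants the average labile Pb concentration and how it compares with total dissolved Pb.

A DGT result describes its surroundings as long as the sampler removes metal without otherwise changing the chemistry outside its window. TK100 can break that condition because it exchanges protons for cations. In soil, the acid stays nearby and can apparently strip Pb from the solids, giving several times the Chelex reading. A small vessel of unbuffered solution can also turn more acidic.

These samplers hung in the current of a large river, clear of the sediment. Released protons were carried off and diluted, and no soil lay against the windows. I can use the standard calculation without a Chelex repeat.

First, I will convert each eluate concentration ce into bound mass with M = ce(Vlayer + Veluate)/fe. The volumes are those of the binding layer and the eluate. The recovery fe must be the one for Pb from TK100 in the fraction that was analysed.

Second, I will calculate the field blank masses in the same way, confirm that the samples stand clearly above them, and subtract their mean.

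Third, I will use the temperature log to select the Pb diffusion coefficient D for this gel.

Fourth, I will calculate cDGT = MΔg/(DAt). With M in nanograms, diffusion layer thickness Δg in centimetres, D in square centimetres per second, window area A in square centimetres and time t in seconds, the answer is in nanograms per millilitre, which equals micrograms per litre.

Fifth, I will report the mean and spread of the three samplers as the week's average labile Pb.

Finally, I will divide that mean by the average Pb in the filtered samples. In open water, this estimates the share of dissolved Pb available to the sampler, provided that the water samples represent the week. Both figures can go to the team without any adjustment for acidity.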